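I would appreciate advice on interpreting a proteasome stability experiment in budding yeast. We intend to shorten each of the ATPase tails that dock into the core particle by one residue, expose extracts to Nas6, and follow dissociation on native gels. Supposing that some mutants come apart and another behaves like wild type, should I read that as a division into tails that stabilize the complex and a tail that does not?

A negative result from a partial deletion cannot show that a whole motif is dispensable. These tails end in a three-residue HbYX motif. Removing one residue makes yeast Rpt3 and Rpt5 mutants sensitive to Nas6, but it can miss the weaker Rpt2 effect that appears when all three are removed.

Accept your clear positives and leave the resistant tail unclassified for now. Build its three-residue deletion, which in budding yeast leaves enough 26S for the assay. Then set up four extracts containing 1 mM ATP, from the new strain, its one-residue counterpart, wild type and a known sensitive mutant. Challenge each with 0, 1 and 10 μM Nas6, and immunoblot 4% native gels. Look for dissociation beyond that in each untreated sample, even if it is modest.

A response confined to the full deletion means that the tail contributes and that you should continue with that allele. Responses from both mean that either is usable at the effective dose. Should neither respond while the sensitive control does, withhold your verdict until you have measured affinity or gating.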